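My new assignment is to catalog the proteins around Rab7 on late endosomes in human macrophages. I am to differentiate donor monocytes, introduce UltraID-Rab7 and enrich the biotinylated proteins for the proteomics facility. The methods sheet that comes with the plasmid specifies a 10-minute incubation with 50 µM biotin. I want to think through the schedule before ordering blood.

These are primary cells, and that sheet gives the pulse used for lines such as FLYRD18. In expanded primary human T cells it fails to label clearly, whereas 500 µM for 16 hours works with ZFP36L1. Whether macrophages carrying Rab7 behave likewise is an open question, so a blank at 10 minutes would not justify abandoning my plasmid.

Once I have seen that the fusion is expressed, I will set up six small wells at 37°C, covering 50 and 500 µM at 10 minutes, 2 hours and 16 hours. I also need UltraID-GFP for specificity, untransduced macrophages, and transduced macrophages given only vehicle. All should share the same solvent level and activation state at harvest. A cell line with my fusion and the brief pulse will be the positive lane on the streptavidin blot. If nothing lights up, I will inspect expression, construct and detection.

I will leave room in the schedule for an overnight incubation, and use the least biotin and time that stands clearly above the vehicle and untransduced lanes without costing viability.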